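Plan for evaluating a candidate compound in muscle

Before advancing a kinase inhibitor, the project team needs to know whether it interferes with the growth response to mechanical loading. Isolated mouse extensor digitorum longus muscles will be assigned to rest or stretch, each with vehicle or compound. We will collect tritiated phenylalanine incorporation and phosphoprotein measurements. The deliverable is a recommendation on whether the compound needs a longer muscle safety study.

A rushed analysis could clear the compound because there was no synthesis response for it to block. In Krebs-Henseleit buffer, stretch can drive mTOR signaling without measurably increasing synthesis, even with glucose and 1× MEM amino acids present. Vehicle and compound would look equivalent, while the blots suggested a working assay.

1. **Use high-glucose DMEM (25 mM) for every arm and both endpoints.** We will not substitute an enriched buffer, since the necessary component is unknown.
2. **Qualify the assay on incorporation.** Only one laboratory's findings underlie this choice, so a vehicle-only pilot must demonstrate stretch-induced synthesis. Its effect and variance will guide group sizes. If only phosphorylation responds, we will review the medium before using more mice.
3. **Mount the muscles.** Preincubate for 30 minutes at optimal length (about 13.5 mN), at 37 °C under 95% O₂/5% CO₂. Refresh the medium, with compound or vehicle, every 30 minutes.
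4. **Stimulate and label.** Apply intermittent 15% stretch for 90 minutes, keeping controls at optimal length. During the final 30, supply 2.7 mM total phenylalanine with 10 µCi/mL tracer, and retain an aliquot.
5. **Recover the protein.** Rinse three times in ice-cold PBS, homogenize in 10% trichloroacetic acid, and wash the pellet at least five times. Dissolve it in 0.15 M NaOH for one hour at 55 °C.
6. **Compute A/(B × t).** Here A is cpm/mg protein, B is medium cpm/nmol phenylalanine, and t is 0.5 hours.
7. **Check signaling in parallel muscles.** Confirm that 150 nM rapamycin eliminates the p70S6K Thr389 and 4E-BP1 Ser64 responses. Report total 4E-BP1 separately, since a decline inflates ratios.
8. **Estimate the compound-by-stretch interaction.** Each stretched group will be compared with its own resting control, because inhibitors can shift baselines.

A reduced synthesis response will prompt the longer study. If vehicle-treated muscles fail to respond, we will report the test as uninformative.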